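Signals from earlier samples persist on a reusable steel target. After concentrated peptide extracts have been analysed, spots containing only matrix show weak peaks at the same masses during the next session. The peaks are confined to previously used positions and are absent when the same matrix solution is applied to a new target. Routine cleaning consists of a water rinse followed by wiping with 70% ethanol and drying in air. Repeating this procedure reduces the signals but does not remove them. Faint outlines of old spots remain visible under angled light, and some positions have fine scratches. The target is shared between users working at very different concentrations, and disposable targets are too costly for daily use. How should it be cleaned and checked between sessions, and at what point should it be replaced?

The pattern indicates peptide carryover, which calls for a stronger solvent and sonication. After each session, rinse off the matrix with acetonitrile or methanol. Sonicate the target for 10 minutes in isopropanol, then for 10 minutes in 30 to 50% acetonitrile with 0.1% TFA. Rinse with ultrapure water and dry it under cover. Check the manufacturer's guidance first if it has a coating, magnets or a transponder.

If signals persist, wipe plain steel with a little 80% TFA in a fume hood, wearing suitable gloves and eye protection, then rinse thoroughly. Avoid abrasives, since scratches retain sample, and household detergents, which leave polymer peaks.

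Before each session, inspect under angled light and spot matrix on several used positions, including scratched ones and those that held concentrated extracts. Acquire at the settings used for the weakest samples. A reasonable pass criterion is no earlier peptide peak above a signal-to-noise ratio of 3. Log positions and dilute concentrated extracts to about 1 pmol per spot or less. Ideally, reserve a second reusable target for trace work.

Retire individual positions that fail after two deep cleans. Replace the target when failures are widespread, or when scratches, corrosion or warping impair crystallisation or mass accuracy. Faint outlines alone are acceptable if the blanks are clean.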